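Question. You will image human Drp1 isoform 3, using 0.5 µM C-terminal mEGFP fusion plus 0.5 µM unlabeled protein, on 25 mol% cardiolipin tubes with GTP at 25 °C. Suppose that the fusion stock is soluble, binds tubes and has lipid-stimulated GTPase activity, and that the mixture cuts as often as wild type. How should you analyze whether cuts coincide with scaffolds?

Model answer. The analysis relies on visible molecules representing invisible ones. That fails when a label disables its carrier and unlabeled neighbors do the work, as can happen with Drp1 bearing Alexa 488 maleimide or even GFP. Labs report mixed results, so check that the probe binds and is stimulated by lipid when alone.

Here both properties belong to the fusion stock itself, where no unlabeled protein could supply them, and this 1:1 mixture is a known working option. Analyze as usual: locate cuts in the lipid channel, score whether a GFP focus occupied each site in the preceding frame, and compare with random positions on the same tubes.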